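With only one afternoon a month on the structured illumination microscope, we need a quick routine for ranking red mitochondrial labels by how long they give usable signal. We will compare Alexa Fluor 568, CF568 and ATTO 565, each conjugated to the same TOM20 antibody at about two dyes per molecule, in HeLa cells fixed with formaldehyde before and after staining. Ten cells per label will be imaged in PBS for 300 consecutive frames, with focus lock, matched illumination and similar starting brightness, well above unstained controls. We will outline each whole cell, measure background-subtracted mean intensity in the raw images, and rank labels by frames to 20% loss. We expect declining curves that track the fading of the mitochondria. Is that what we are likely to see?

I first need to know whether 300 frames will bleach these dyes enough. Their absorption cross-sections are roughly 3 × 10⁻¹⁶ cm², so a plausible 10 to 100 W/cm² gives ten thousand to a hundred thousand excitations per second. With a bleaching probability near one in a million, 20% loss takes about 2 to 20 seconds of illumination. At nine to fifteen exposures of around 20 milliseconds per SIM frame, the series delivers a minute or so. I would therefore expect crossings within tens to a hundred or so frames, and a label that never crossed would still rank above those that did.

Could anything replenish the signal? The cells are fixed and the antibody is crosslinked in place, so fresh label cannot arrive, and little should leave. PBS contains no added thiol to drive strong blinking. Oxygen, at roughly 250 µM, should be resupplied across a cell in under a second.

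Could the signal rise as it bleaches? Heavily labelled antibodies can brighten as destroyed dyes stop quenching their neighbours. At about two dyes per antibody, that might soften the initial slope, but there is little quenched reserve to sustain a plateau.

The whole-cell outline needs more thought, since it includes cytoplasm and nucleus. If mitochondria occupy a fifth of the area, their contribution to the mean is diluted fivefold, but its fractional loss is unchanged. Out-of-focus mitochondrial light comes from the same fading dye. Autofluorescence could follow a different course, but formaldehyde produces little in this channel and the staining is well above unstained controls, so I do not expect it to mask a 20% fall.

That leaves the measurement itself. Raw intensities avoid reconstruction rescaling, averaging over a cell smooths out the stripes, and focus lock handles axial drift. Matched illumination and similar starting brightness stop a label from winning merely by being dim.

I expect declining curves that track mitochondrial fading, though not necessarily single exponentials, and I would run the comparison as planned.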